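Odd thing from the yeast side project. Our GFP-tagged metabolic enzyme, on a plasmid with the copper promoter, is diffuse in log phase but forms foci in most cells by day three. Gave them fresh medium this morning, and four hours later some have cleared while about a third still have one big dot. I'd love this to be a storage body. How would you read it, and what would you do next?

My best bet is that the persistent dots are aggregates encouraged by overexpression or the tag. Plasmid copy number varies between cells, so that third may simply be your highest expressers. The foci that cleared could be real storage bodies, as many yeast metabolic enzymes assemble reversibly during starvation. The other possibility is that cells keeping their dot are dead or have not resumed growth.

Today, add propidium iodide and score dots against viability, budding and total GFP brightness. Dots in bright, budding cells suggest aggregates, while dots confined to dead or unbudded cells suggest failed recovery.

Next, film refeeding with and without 100 µg/ml cycloheximide, taking frames every five minutes. A dot that fades as the cytoplasm brightens, without new synthesis, is releasing its protein. Following individual cells matters because four hours allows division, and dot-free daughters can look like clearance.

The deciding experiment is to tag the gene at its own locus, under its own promoter, with monomeric GFP (A206K), and check that the fusion works. If the foci disappear, blame the construct. If they still form and dissolve promptly, storage is worth pursuing, ideally with confirmation by immunofluorescence using a small tag. Hsp104-mCherry can help flag aggregates, though it also visits reversible assemblies. To claim storage, you would want to show that the released enzyme is active.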